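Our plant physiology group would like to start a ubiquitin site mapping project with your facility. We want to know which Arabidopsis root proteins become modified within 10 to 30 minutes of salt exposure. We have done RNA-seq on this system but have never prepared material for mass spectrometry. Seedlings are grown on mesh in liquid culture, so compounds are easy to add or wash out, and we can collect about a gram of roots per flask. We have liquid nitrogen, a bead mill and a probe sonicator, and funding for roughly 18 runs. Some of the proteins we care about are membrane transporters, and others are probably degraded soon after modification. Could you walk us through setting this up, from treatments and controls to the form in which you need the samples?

I would use diGly peptide enrichment on four conditions in triplicate: mock and 150 mM NaCl, each at 10 and 30 minutes. Spend the remaining six runs on total proteomes from the 30 minute samples.

Rely on the early harvest for short-lived proteins. Proteasome or p97/CDC48 inhibitor pretreatment can suppress induced ubiquitylation, probably by depleting free ubiquitin. This varies and may not hold in roots, so first blot for free ubiquitin and a candidate's ubiquitylation, with and without salt, comparing vehicle against 50 µM MG132 added an hour earlier or at time zero. Use MG132 only if it improves the induced signal.

Pool two flasks per replicate, blot dry and freeze within a minute. Mill frozen, then sonicate in 4% SDS, 100 mM Tris pH 8 and 40 mM chloroacetamide to recover transporters. Warm to 60°C, since boiling aggregates them. Avoid iodoacetamide, which can mimic diGly.

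Do a practice extraction, aiming for 3 to 5 mg protein by BCA. Send lysates on dry ice for cleanup, digestion and enrichment, confirming the buffer with us before harvesting.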